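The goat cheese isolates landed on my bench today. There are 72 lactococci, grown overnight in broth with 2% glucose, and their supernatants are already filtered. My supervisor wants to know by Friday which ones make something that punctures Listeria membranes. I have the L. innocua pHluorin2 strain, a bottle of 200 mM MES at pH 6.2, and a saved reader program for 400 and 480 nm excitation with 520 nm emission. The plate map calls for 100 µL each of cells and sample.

What's missing is NaOH. These cultures have been turning glucose into lactic acid all night, and I can't count on the MES to cope. Such samples can leave pHluorin2 faint and peakless, so I could chase useless strains while throwing out a good one whose ratio happened to look healthy.

First I'll get every sample to pH 5.5–6.5, which is close enough for round one. My controls will be sterile broth, nisin at 10 µg/mL, and neutralized supernatants from a producer and a non-producer. Nobody has established how often the peaks vanish, so I'll scan wells with raw portions of those two as well.

The program also needs a 440 nm step. After 30 minutes, my spreadsheet will ask of every well whether F440 sits under the mean of F400 and F480. If not, that well gets a pH check and a repeat before any verdict.

For the others I'll use R = F400/F480 to compute 100 × (R − Rnisin)/(Rbroth − Rnisin). Strains scoring 50 or less get regrown and retested at exactly pH 6.2.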